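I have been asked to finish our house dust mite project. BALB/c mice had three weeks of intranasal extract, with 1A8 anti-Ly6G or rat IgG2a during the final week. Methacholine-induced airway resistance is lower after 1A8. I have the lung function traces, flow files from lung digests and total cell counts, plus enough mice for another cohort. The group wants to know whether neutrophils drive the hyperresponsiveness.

Showing that the neutrophils vanished won't answer this. These lungs should be full of eosinophils, and in such inflammation many can display Ly6G, so I may have inherited a double depletion.

My first job is therefore to count eosinophils per lung. I'll take CD11b-positive, Siglec-F-positive, CD11c-low events with high side scatter. Ly6G stays out of both granulocyte gates, since injected antibody masks it and a Ly6G-negative gate would exclude the very eosinophils at risk. Percent loss is 100 × (1 − treated count / isotype count).

Expression varies between models, so I'll also stain for Ly6G in mite-exposed mice that never received 1A8, against a fluorescence-minus-one control.

If eosinophils held steady, the neutrophil reading is supported. If they declined, the next cohort gets anti-CCR3 and a matching isotype, and I must show that neutrophils survive while eosinophils fall at least as far as with 1A8. Unaltered resistance would then point to neutrophils. Lower resistance would leave the matter open until I try 1A8 in mice lacking eosinophils. For now, I'll write only that anti-Ly6G treatment reduced hyperresponsiveness.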